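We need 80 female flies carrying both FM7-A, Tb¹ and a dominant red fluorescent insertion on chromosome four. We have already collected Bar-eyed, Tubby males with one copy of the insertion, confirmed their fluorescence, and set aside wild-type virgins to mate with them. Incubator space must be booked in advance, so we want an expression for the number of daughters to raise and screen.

The obvious answer, 160, assumes that the father's two fourth chromosomes reach adult daughters equally often. Following the chromosomes shows why they may not.

1. Write the father in full. FM7-A is an X;4 translocation. Its large piece, Ts(1), carries Bar and Tubby, while the unmarked Ts(4) is a fourth chromosome bearing the rDNA and essential X tip. He is Ts(1)/Y; Ts(4)/red. We cannot improve the yield with red/red fathers, because they would lack Ts(4) and die.

2. Divide the sperm. Daughters come from sperm carrying Ts(1). Let a fraction t of these carry red, leaving 1 − t with Ts(4).

3. Apply survival. Red daughters normally lack Ts(4) and have only their mother's X tip. If their relative survival is v, red and non-red adults appear in the proportions tv and 1 − t.

4. Normalize. The red fraction among daughters is p = tv/(tv + 1 − t), so obtaining N requires about N/p daughters.

5. Make a provisional estimate. With t = 0.5 and roughly half surviving, p is one third, and we would screen 240. That survival figure is only a loose guide, since it does not separate the missing tip from ordinary balancer costs.

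6. Question t, which could matter much more. It has not been measured. Because rDNA mediates X–Y pairing, Ts(4) might move away from the Y, sending red mainly into sons and making red daughters far rarer.

7. Measure p in a pilot of this exact cross. Score the sexes separately, since red sons could conceal the shortage. With k red daughters among n daughters, estimate p as k/n and calculate a binomial confidence interval.

8. Book space for 80/L daughters, where L is the lower confidence limit. If L were 0.2, for example, we would plan for 400. If the pilot gives no red daughters, enlarge it or redesign the cross before scaling up.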